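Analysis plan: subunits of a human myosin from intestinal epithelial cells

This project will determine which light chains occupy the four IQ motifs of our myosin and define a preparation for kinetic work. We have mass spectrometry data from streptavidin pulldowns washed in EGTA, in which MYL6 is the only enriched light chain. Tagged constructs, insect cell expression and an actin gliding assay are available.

Candidates. We will treat MYL6 as the most wash-resistant partner and leave the sites unassigned. An EGTA pulldown can lose all its calmodulin even when calmodulin is the functional motor's majority chain in that buffer. We will therefore score enrichment over an IQ-deletion construct in both 1 mM calcium and 1 mM EGTA. Any hit qualifies, and calmodulin will be tested unconditionally.

Preparation. The heavy chain will be coexpressed with MYL6 and calmodulin, and purification buffers will contain free calmodulin.

Primary analysis. Gliding in EGTA will be measured during separate and combined titrations of the candidates, with calmodulin spanning 0–10 µM. Rising curves will be fitted to v = v0 + (vmax − v0)C/(EC50 + C), with added concentration C, baseline speed v0, limiting speed vmax and midpoint EC50.

Decision rules. A gain in speed will suggest unfilled sites. If free MYL6 reduces the gain from calmodulin, we will suspect competition, deliver MYL6 only by coexpression, and use saturating calmodulin in assays. If occupancy is complete and additions have no effect, we will drop supplementation. Improved capture in calcium will not change the motility buffer, because calcium can dislodge calmodulin and impair movement.

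Site assignment. Each motif, attached to a soluble carrier, will be coexpressed with each candidate. Stoichiometric recovery will count as tight binding. Other sites will remain unresolved, since isolated motifs may bind poorly.

Stoichiometry. Actin cosedimentation will remove unbound chains, and purified standards of each chain will give their ratio. We will not rely on albumin-calibrated heavy-chain amounts. Gentle crosslinking in a glycerol gradient, followed by size exclusion with multiangle light scattering, will give the mass and hence the total. Mass alone cannot distinguish such similarly sized chains.

Validation and limits. We will compare cellular recruitment of the chains by intact and IQ-deleted myosin, because full speed does not prove native composition. Precedent for this approach is limited, placements based on add-back will be reported as inferred, and other tissues may differ.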